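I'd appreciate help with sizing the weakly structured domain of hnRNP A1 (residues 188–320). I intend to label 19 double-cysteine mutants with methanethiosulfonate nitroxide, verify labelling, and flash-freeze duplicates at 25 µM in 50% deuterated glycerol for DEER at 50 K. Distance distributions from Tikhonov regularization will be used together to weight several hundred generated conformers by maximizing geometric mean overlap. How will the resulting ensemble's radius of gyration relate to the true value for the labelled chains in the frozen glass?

Let's follow one chain. It acquires two nitroxides, enters glycerol and keeps changing shape while it waits in the tube. As we cool it, it can still rearrange and may compact before the solvent vitrifies. That could matter for a room-temperature size, but our target is the labelled chain in the glass, which is exactly what DEER sees.

Could it meet neighbours and condense on the way? This domain can phase-separate, particularly when cold and salty. At 25 µM, dispersed chains are roughly 40 nm apart, against a radius of gyration of roughly 2.5 to 3 nm. Viscous solvent and rapid freezing limit droplet growth, provided we don't leave the tubes waiting on ice. Enough clustering to distort our distances should reveal itself as unusually steep background decay and fast echo loss, so we have a check in the data and no strong reason to assume it.

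Once frozen, our chain contributes one distance to a broad distribution. Different inversion algorithms may give that distribution different ripples and shoulders. However, the squared radius of gyration depends on mean squared distances, and changing our size by 10% would take a shift of about 10% in the same direction across many pairs. Local ripples won't do that when we fit 19 distributions together, and geometric mean overlap penalizes fitting any one of them badly.

If our chain happens to be very extended, its most distant labels may exceed the range of the trace. That mainly blurs the tails for the widest pairs. Most internal distances should be roughly 2 to 6 nm, accessible with traces of several microseconds, and these also constrain the overall size.

We should therefore obtain a radius of gyration close to the true value in the glass, to within roughly 10%. The overall size will be much better determined than individual peak shapes or conformer weights.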